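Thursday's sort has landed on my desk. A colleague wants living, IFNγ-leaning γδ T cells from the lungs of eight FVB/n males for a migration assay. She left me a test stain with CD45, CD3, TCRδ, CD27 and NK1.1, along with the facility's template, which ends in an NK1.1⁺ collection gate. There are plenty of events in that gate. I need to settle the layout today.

The strain changes my choice. NK1.1 tracks CD27⁺, IFNγ-biased cells in C57BL/6J, but in FVB/n it switches to favoring CD27⁻, IL-17-biased cells, especially lung Vγ6⁺ cells. Those plentiful events are probably mostly the wrong population. I will delete that gate and take every live CD27⁺ γδ singlet, using a fluorescence-minus-one tube for the cutoff. Insisting on both markers would sacrifice scarce cells for no established gain. Since CD27 gives only enrichment, I will check IFNγ and IL-17A in a stimulated aliquot.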